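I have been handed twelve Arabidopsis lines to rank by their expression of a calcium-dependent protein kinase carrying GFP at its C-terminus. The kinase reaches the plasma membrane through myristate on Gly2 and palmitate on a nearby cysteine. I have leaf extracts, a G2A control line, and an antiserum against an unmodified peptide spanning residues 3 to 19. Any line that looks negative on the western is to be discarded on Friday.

Before I discard anything, I need to know what this serum sees. Its epitope sits beside the myristate, so I should expect that properly modified kinase may give a faint band or none. Omitting Gly2 from the peptide is no protection, and neither is SDS or a polyclonal response. I could end up ranking plants by their unmodified leftovers.

I will blot dilutions of wild-type and G2A extracts with both the serum and anti-GFP. Within the linear range, I will divide serum signal by GFP signal, then divide the wild-type ratio by the G2A ratio. A value near zero means I must rank by GFP. A value near one clears the serum, provided intact mass confirms that the wild type is essentially all modified.

G2A usually removes palmitate too. To assign the cause, I would need the cysteine mutant with and without G2A.

The evidence for such masking is slim, and our serum may be fine. Still, no line gets thrown out until I have seen its GFP band.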